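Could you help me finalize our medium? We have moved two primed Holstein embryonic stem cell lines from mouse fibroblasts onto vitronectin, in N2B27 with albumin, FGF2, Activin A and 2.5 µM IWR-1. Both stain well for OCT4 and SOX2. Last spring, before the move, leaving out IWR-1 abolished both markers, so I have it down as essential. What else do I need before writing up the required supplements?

Retest IWR-1, because it probably countered WNT from the feeders. On vitronectin with FGF2 and Activin A, bovine cells can keep both markers without it for at least four passages.

Grow both lines for four to five passages with 2.5 µM IWR-1, 3 µM CHIR99021 (a WNT activator), both, or neither. Alongside, repeat withdrawal on feeders. On vitronectin, expect marker loss only with CHIR99021 alone, indicating responsive cells with little background WNT.

Other labs report mixed results, so check your untreated wells and keep IWR-1 if their staining fades.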